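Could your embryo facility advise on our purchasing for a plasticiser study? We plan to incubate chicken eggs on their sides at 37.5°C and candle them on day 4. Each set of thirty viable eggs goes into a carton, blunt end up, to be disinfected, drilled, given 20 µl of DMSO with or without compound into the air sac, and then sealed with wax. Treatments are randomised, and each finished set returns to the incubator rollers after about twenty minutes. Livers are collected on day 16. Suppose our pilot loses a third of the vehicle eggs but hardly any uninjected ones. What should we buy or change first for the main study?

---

Losing a third of the vehicle eggs would suggest toxic DMSO and a need for another solvent. However, the uninjected eggs may also have escaped drilling, sealing and standing upright, so the comparison does not isolate the solvent.

The incubator and egg quality are largely cleared by the surviving uninjected eggs. Twenty minutes of cooling is normally well tolerated. Infection is possible, but disinfection and sealing make it a weak first explanation for such heavy losses. Spread through a whole egg, 20 µl of DMSO amounts to only about 0.04 percent, so serious harm would more plausibly come from concentrated local contact.

That makes position important. On day 4 the yolk can still rotate, carrying the embryo to the highest point. In an egg lying on its side, the embryo is under the upper shell, away from the air sac. Standing the egg blunt end up brings it towards the underside of the air sac. The DMSO then lands on the thin inner membrane, which it readily crosses, directly above the embryo and its vessels. The egg stays that way until the set is finished, covering the period when the solvent is least diluted. Randomisation spreads this injury across treatments without removing it, and a replacement solvent would be delivered to the same vulnerable spot.

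The first change should therefore be orientation, and the first purchase inexpensive cradles that hold eggs horizontally. Keep them on their sides through candling, drilling and injection into the air sac, then seal promptly and return them to the rollers. This explanation is reasonably likely, though the pilot alone cannot establish it. Confirm it with a small comparison of upright and horizontal vehicle injections, including drilled and sealed shams, before spending on a different vehicle or new incubation equipment.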